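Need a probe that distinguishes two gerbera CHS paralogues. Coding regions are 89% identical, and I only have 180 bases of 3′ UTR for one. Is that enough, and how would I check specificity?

Yes, 180 bases is usually enough, assuming this is a DIG riboprobe for in situs. CHS tends to be abundant in petals, and the UTR is the better choice because a coding probe at 89% identity is likely to cross-hybridize.

Align the two UTRs first. I'd be comfortable below about 70 to 75% identity, with no identical stretch much over 20 bases. Search available gerbera transcripts too, since the family includes other CHS-like genes, notably the 2-pyrone synthase. Leave out the poly(A) tail, add a T7 promoter through the reverse primer, and skip hydrolysis. Make a similarly sized UTR probe for the other paralogue.

Start by hybridizing at 50°C, because UTRs are often AU rich, and wash in 0.2× SSC at 50 to 55°C. Include RNase A after hybridization, about 20 µg/ml for 30 minutes at 37°C, to remove mismatched hybrids. Short probes carry less label, so allow overnight or longer for colour development.

The most direct specificity check is a dot blot. Spot tenfold dilutions of unlabelled sense RNA from both paralogues, including their UTRs, from 1 ng down to 1 pg on duplicate membranes. Hybridize one with each probe under your in situ conditions, aiming for roughly a hundredfold preference for the correct target. If they cross-react, raise the wash temperature by 3 to 5°C or trim the shared stretch. Then confirm on a tissue or stage where paralogue-specific RT-qPCR shows that only one is expressed. Include sense slides, although these only report background and can't reveal cross-hybridization.

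If the signal is weak, try 3′ RACE, as there may be more UTR unless your sequence already ends in a poly(A) tail. If the UTRs prove too similar, use LNA oligonucleotides or BaseScope probes against the most divergent sites.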